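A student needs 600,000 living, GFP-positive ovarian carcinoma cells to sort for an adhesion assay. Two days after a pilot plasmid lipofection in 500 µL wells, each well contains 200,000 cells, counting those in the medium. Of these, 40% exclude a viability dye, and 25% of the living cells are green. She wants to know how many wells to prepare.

**1. What is wrong with simply scaling up?**

The usual calculation accepts a loss that may be preventable. Yield equals total cells × viable fraction × positive fraction among viable cells, giving 20,000 per well, or 30 wells before sorting losses. However, much of the death may be caspase-dependent apoptosis triggered by lipofection, even in antibiotic-free medium with serum.

**2. What should she change first?**

She should add the pan-caspase inhibitor Q-VD-OPh 20 minutes before the complexes and maintain it for 48 hours. One microliter of 50 mM stock in DMSO per well gives 100 µM. This can increase both fractions in the formula, and the gains multiply.

**3. How does she settle the number of wells?**

Because few lines have been tested, she should repeat the pilot in triplicate with inhibitor or 0.2% DMSO, alongside untransfected cells, pooling floating and attached cells. She then divides 600,000 by the new yield and allows for sorting losses. Rescued cells may remain stressed, so her adhesion controls need identical treatment.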